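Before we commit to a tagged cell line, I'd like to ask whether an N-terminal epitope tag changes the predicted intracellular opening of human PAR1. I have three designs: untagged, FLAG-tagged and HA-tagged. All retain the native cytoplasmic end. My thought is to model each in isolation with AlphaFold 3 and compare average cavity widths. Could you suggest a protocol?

The end you haven't tagged needs attention first. In isolated human PAR1, AlphaFold 3 frequently buries the disordered C-terminal tail where G protein or arrestin would sit. Your averages could therefore mix occupied and vacant cavities, and I can't say in advance whether the mix will be equal across designs.

1. Predict roughly 25 models per design and score each for tail in the cavity. If all are clear, retain the tail and score the final models as well.
2. If any are occupied, reuse the seeds on sequences that finish at native residue 390. Cropping the output would leave the widths untouched.
3. Verify that helix 8, which follows the last transmembrane segment, is intact, and that a cut a few residues away gives much the same answer.
4. Compare whole distributions, including the narrow models, for alpha-carbon pairs 200–314 and 290–375. Use native numbering regardless of tag length.
5. Expand to 20 seeds of five models each. If removing the tail still changes nothing, take either version. If it shifts any design, shorten all three alike and record the shift alongside your tag comparison.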